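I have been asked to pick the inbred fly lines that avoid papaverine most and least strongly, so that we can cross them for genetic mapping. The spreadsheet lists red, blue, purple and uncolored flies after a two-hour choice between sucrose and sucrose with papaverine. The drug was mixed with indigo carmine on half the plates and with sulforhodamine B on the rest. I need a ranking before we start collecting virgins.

Half these plates had papaverine in indigo carmine, which becomes less visible in that food over time. Flies that ate only papaverine could look unfed, and mixed feeders could look red, exaggerating avoidance and understating feeding. Averaging both arrangements would carry part of that error into my choice of parents. I will rank the lines using only plates with papaverine in red, checking each line's dye preference on sucrose alone. Every repeat test plate gets sulforhodamine B with papaverine and indigo carmine with plain sucrose, without a swap.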